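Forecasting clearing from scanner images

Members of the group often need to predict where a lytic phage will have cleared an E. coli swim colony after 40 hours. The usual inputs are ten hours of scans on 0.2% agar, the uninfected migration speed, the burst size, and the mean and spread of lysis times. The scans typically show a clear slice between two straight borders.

1. Build a reaction-diffusion-advection model instead of prolonging the borders. Attractant surviving in the slice can redirect the flanks until they reconnect and transport a narrow infection.
2. Represent nutrient R and attractant a independently, because combining them artificially straightens the borders.
3. Chain about 1/CV² infected stages, where CV is the coefficient of variation of lysis time. One exponential stage keeps the borders diverging. This choice and the previous one matter most.
4. Set lysis rate to ηf and burst size to 1+βf, with f = R/(R+K) and K the growth half-saturation constant. This prevents excessive clearing among starved cells.
5. Give cells drift χ∇ln[(1+a/a₋)/(1+a/a₊)], where a₋ and a₊ bound the sensing range. Infected cells carry the phage, so let them swim and consume, but not divide. Vary their responsiveness, which has not been measured directly.
6. Fade out phage reactions below one virion per grid cell to prevent spurious infections.
7. Tune χ and bacterial diffusion to migration speed, then freeze them. Compare predictions with 48 hours on an oil-covered 24-cm plate and with a second layout, because early scans cannot distinguish closure from continued widening.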